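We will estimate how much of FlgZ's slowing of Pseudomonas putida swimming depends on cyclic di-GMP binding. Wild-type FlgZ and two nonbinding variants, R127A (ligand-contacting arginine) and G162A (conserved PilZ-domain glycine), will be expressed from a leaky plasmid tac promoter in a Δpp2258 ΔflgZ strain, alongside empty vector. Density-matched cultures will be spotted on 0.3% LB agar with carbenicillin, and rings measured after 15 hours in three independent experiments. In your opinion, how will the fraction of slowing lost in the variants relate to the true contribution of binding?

The comparison assumes that the substitutions remove binding while leaving enough otherwise functional protein. If they destabilized FlgZ, you would lose any binding-independent slowing too, and overestimate the contribution of binding. That is plausible for G162A, since a conserved glycine may be structurally important. It is less likely for R127A, because the ligand-contacting arginines of PilZ proteins lie in an exposed, flexible segment that generally tolerates alanine.

For instability to change your conclusion, unliganded FlgZ would need to brake substantially, and both variants would need to fall below the effective concentration. Neither seems likely. Proteins of this YcgR type rely on a ligand-induced rearrangement to engage the motor, and leaky tac expression from a plasmid probably provides some surplus. That surplus could itself exaggerate weak ligand-independent braking, but this would have to overcome the same dependence on the bound conformation, so I expect a small effect.

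The fraction of slowing lost should therefore approximate the true contribution of binding at this expression level, and I expect it to be most or all of the effect, with both variants swimming close to empty vector. Calculate it as the variant ring minus the wild-type FlgZ ring, divided by the empty-vector ring minus the wild-type FlgZ ring. Treat it as approximate, because ring diameter is not linear in motor speed. Agreement between the variants would support the reading, and an immunoblot would confirm abundance. If they disagree, favour R127A unless the blot shows it is depleted.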